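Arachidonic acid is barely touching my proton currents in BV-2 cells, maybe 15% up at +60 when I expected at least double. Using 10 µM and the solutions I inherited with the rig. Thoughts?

Check the pH of those inherited solutions first. With a steep gradient, such as 5.5 inside and 7.5 outside, +60 mV may already activate most channels, hiding the negative shift that arachidonic acid produces. Retest 10 to 20 mV above threshold, or use pipette pH 6.5 to 7.0. Also omit any albumin, which binds fatty acids. If the bath contains EGTA or EDTA, compare with and without it, since chelators can also shift activation negative, though how much in BV-2 cells is uncertain.

If the effect is still small near threshold, suspect oxidised stock or loss to tubing. Dilute a fresh vial in glass just before use, apply it close to the cell for several minutes, and try 20 to 30 µM alongside a vehicle control.

Failing that, use perforated patch, since whole-cell dialysis loses the PKC-dependent part of the response.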